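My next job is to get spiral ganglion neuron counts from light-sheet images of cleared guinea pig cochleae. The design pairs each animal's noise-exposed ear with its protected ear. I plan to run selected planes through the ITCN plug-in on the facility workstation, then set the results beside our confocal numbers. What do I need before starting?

I need to know which ITCN is installed, and which produced our confocal numbers. The download with no threshold box averages roughly 1.6 times a human count in confocal images of cleared, autofluorescent guinea pig cochleae. Pairing ears doesn't guarantee that the excess cancels. UC Santa Barbara's version at 0.1 averages near manual counts there.

That accuracy isn't established for light-sheet optics, so I'll hand-count matching areas blind, across animals and turns. Automated-to-manual ratios consistently well above 1 would mean inflation. I'll use Santa Barbara at 0.1, record that, and rerun anything from the other download.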